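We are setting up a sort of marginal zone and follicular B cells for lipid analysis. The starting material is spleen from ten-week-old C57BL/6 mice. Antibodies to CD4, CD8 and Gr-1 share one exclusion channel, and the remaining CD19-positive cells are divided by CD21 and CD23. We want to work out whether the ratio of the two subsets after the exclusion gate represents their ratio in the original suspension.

An exclusion gate removes cells according to the antibodies they bind. Let the suspension contain M marginal zone cells and F follicular cells, and let a and b be the respective fractions bright enough to be excluded. The numbers passing are M(1 − a) and F(1 − b), which gives:

Observed ratio = (M/F) × (1 − a)/(1 − b).

The ratio is therefore distorted only when a and b differ. Anti-CD4 is expected to cause such a difference in rat spleen, where most marginal zone B cells carry CD4. Staining there suggests that a could be one half or more while b stays near zero.

These spleens, however, come from mice, whose marginal zone and follicular B cells both lack CD4. The antibody contributes essentially nothing to either fraction. With the exclusion boundary set normally, both are near zero, and the expression reduces to M/F.

Keep CD4 in the channel and sort as designed. Gate live, single, exclusion-negative CD19-positive cells, separate them by CD21 and CD23, and report the ratio directly.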